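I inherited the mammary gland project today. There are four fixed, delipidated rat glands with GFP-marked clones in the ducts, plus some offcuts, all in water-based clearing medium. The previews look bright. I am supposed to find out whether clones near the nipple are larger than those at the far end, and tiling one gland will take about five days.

That leaves the far end sitting warm for days, losing GFP signal, so its clones could look smaller. Turning down the laser won't fix the waiting. I need EDTP (Quadrol, not EDTA) to lift the signal and slow its decay. I'll mix 5 g into 495 g of medium, recheck the index, and equilibrate the glands. The agarose and bath get that mixture too, or the additive will diffuse out. Protection is only partial, and five-day evidence is slim, so I'll keep exposures short and first track offcuts with and without it.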